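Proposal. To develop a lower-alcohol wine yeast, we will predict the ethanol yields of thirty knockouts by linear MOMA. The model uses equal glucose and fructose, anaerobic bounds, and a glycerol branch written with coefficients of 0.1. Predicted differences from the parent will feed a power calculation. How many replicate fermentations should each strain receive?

Review. Your effect sizes will come from minimizing a total whose terms are counted on unequal scales. That silently makes some adjustments dearer than others, for no physical reason.

Here, diverting carbon to glycerol incurs ten times its normal penalty on that branch. The model may understate this diversion and misjudge ethanol and growth in either direction. Replicate numbers vary roughly with the inverse square of the effect, so a twofold error means about fourfold too many or too few fermentations.

MOMA's answers depend on how reactions are scaled, so first recompute them with metabolite turnover, which is unaffected. Split reversible reactions and minimize the summed absolute changes in each intracellular metabolite's production. Holding that optimum, break ties by minimizing summed absolute relative flux changes, omitting reactions with zero reference flux. Repeat with several equally plausible wild-type references, and base each strain's replication on the smallest predicted reduction that would still be useful.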